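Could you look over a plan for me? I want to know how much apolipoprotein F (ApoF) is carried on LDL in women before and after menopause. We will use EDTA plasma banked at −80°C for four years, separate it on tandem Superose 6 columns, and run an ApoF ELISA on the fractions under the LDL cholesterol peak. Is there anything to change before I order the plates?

Extend your ELISA past albumin, and add the ApoF peak near 96 kDa, located with size standards, to the LDL peak. Bench experience is that at −80°C the LDL peak loses about a fifth of its ApoF in six months, so after four years expect to miss most of it. The smaller species appears during storage and likely comes from LDL, though summing isn't shown to restore the original value. Plasma frozen for two months or less would be preferable. With your bank, match the groups for storage time and report the sum as an estimate.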